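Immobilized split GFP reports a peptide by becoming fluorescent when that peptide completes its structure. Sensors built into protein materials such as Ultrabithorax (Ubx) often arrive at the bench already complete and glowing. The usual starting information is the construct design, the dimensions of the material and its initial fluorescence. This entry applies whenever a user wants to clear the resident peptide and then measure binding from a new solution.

1. Compare local surface charges, because net charge misleads. Negative residues around GFP's unoccupied pocket apparently adhere to positive scaffolds and exclude incoming peptide. Soluble sensors and neutral or negative supports may need no extra salt.
2. On Ubx, strip in 100 mM glycine-HCl, pH 2.0, plus 1.0–1.25 M NaCl. Omitting salt favors expulsion by repulsion but risks an unresponsive material.
3. Maintain that salt through three washes in 100 mM sodium phosphate, pH 8.0. This is essential, since the attraction arises upon neutralization.
4. Challenge overnight at 25°C with 120 µM peptide in 100 mM sodium phosphate, 0.5 M NaCl, pH 8.0, alongside a peptide-free control that measures background.
5. Optimize each new construct from 0.5 to 1.5 M NaCl at 0.25 M intervals, since these values derive from a single system. Select the greatest ratio of challenged to control fluorescence.
6. Raise salt if both stay dark, as expected on Ubx at 0.5 M. Lower it if both stay bright, as expected at 1.5 M, where old peptide may remain trapped.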